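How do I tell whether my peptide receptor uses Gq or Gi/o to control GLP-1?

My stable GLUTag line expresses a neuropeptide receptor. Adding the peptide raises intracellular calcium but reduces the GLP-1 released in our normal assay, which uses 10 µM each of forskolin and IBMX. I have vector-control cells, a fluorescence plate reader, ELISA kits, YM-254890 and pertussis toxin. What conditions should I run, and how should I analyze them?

The most important change is to use a different stimulus for the YM experiment. YM suppresses forskolin/IBMX-evoked secretion in GLUTag cells even without your receptor, which could conceal a real rescue. The suppression is strong at 3 µM and remains at 100 nM. Regard forskolin alone as suspect too.

1. Switch to 300 nM PMA, which activates protein kinase C downstream of Gq. Expect about four times basal release over two hours in 1 mM glucose, with no detectable loss to YM.

2. Find the lowest YM concentration that almost fully blocks the peptide's calcium response. Begin near 100 nM, pretreat for 15–30 minutes, and verify that 15 mM KCl still gives a normal calcium signal.

3. In both lines, run basal, PMA and PMA plus peptide, each with and without YM. Interpret nothing until you have confirmed that YM spares PMA alone.

4. Make sure the peptide still inhibits. On PMA, agonist effects can be small and constitutive inhibition can disappear. If yours is lost, pilot 50 mM KCl, which mostly avoids suppression but has had less testing. A result obtainable only with forskolin/IBMX is provisional and needs genetic support.

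5. Within each pretreatment, calculate effect = 100 × (stimulus plus peptide / stimulus only − 1), then compare across independent experiments. A weaker effect under YM supports Gq, while an unchanged one despite verified blockade counts against it. Look at raw values too, because ratios cannot fully repair a heavily suppressed response.

6. In parallel, give 100 ng/mL pertussis toxin overnight, checking that it relieves inhibition by 1 µM somatostatin. You can keep forskolin/IBMX for this Gi/o arm. Judge by secretion, since calcium and even whole-cell cAMP can rise while release falls.

This advice rests on one cell line and one Gq inhibitor. If you change either, first test candidate stimuli with and without the inhibitor and pick one that is spared.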